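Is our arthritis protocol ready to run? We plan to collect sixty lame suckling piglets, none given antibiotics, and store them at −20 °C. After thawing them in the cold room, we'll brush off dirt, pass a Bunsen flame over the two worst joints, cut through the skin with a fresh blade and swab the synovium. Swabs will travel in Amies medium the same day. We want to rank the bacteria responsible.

Best answer. The usual worry is that treatment has suppressed the bacteria, but your piglets will have had none.

I'd look harder at the moment when you cross a dirty layer to reach a clean one, with only a flash of heat as protection. A quick treatment cleans what it reaches, and whatever lies in crevices probably escapes and gets carried into the sample.

Piglet skin offers hair and folds to hide in. Freezing may also let bacteria penetrate it, and thawing gives them time to multiply. Expect mixed growth from more than half of your joints. Skin residents such as Staphylococcus hyicus would climb your ranking, and real pathogens could drop down it because nobody can pick them out.

So make two changes before starting. First, put 70% alcohol on the cleaned skin ahead of the flame. Wait until it has evaporated, clear the bottle and wipes from the bench, and flame for 2–4 seconds. Then incise, and keep the swab off the cut edges. The evidence is modest, but expect mixed cultures to fall to roughly a third.

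Second, since a third is still a lot, sample a normal-looking opposite joint before the diseased ones wherever you can. Count mixed cultures separately for the two groups from the first batch, and judge each organism by how much commoner it is in affected joints than in controls.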